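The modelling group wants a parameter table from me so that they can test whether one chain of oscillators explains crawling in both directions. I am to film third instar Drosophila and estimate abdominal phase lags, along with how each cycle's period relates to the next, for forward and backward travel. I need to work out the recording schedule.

Relating one period to the next requires unbroken backward runs, and free larvae scarcely make them. They seldom reverse at all, usually stopping after one or two waves, so extra filming would mostly buy fragments. Tying a strand of dental floss around the thorax does produce runs. I will test a single filament, snug enough to indent without cutting, on about ten of our larvae. Provided they manage at least three waves running and crawl normally once freed, I will schedule short tied recordings and mark the backward parameters as induced.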